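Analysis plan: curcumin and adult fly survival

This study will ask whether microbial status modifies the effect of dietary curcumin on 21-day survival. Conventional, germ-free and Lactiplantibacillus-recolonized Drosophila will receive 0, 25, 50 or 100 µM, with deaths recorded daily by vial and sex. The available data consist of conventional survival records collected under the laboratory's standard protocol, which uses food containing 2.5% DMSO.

Deaths among germ-free flies can reflect 2.5% DMSO alone, even where conventional flies are unaffected, and no solvent-free control can restore the obscured dose response. All groups will therefore be run afresh at 0.25%, using 400× stocks. Because that level is not proven harmless, we will first compare vehicle with solvent-free survival separately in conventional, germ-free and recolonized flies. Excess vehicle mortality in any group will trigger a repeat with less DMSO. Otherwise, curcumin effects will be estimated against each group's vehicle control and then contrasted across groups.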